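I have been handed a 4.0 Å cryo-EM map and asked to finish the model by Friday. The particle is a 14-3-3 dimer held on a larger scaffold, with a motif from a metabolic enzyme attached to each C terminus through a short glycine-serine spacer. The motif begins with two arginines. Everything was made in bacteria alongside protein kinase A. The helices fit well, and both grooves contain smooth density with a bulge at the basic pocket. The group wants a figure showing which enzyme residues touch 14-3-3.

My instinct is to dock a known complex, but that assumes which serine is bound. The kinase can apparently phosphorylate a spacer serine whose arginines lie downstream, and that segment could bind backwards. Its phosphate would give the same bulge, whether imaged with electrons or X-rays.

I need to count from something I trust. I will list every tail serine and threonine, then measure from each nearby subunit's conserved C-terminal tryptophan to the bound residue, between alpha carbons. A residue n positions later reaches at most about 3.5 × n Å. A long gap excludes early serines, but a short one proves little because tethers loop. So the connecting density matters most. If a continuous path is too short for the intended residue count, I should favor the spacer.

For each groove, I will refine all feasible candidates identically in both directions. If they tie, I will model only backbone and phosphate and call the assignment ambiguous. Evidence for reversed binding is thin, so I will request a spacer without serine or threonine and see whether the density changes.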